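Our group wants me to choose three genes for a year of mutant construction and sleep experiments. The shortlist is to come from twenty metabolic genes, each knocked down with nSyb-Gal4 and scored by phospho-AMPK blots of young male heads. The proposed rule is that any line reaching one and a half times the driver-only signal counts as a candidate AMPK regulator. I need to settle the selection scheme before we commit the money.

That rule could pass nearly every line. With this driver and tissue, a hairpin that targets nothing in the fly already gives around two to three times the driver-only signal. We could spend the year on genes chosen for a nonspecific response.

I need a different denominator. Each blot will include nSyb-Gal4 driving a non-targeting hairpin, from the same background where possible. Each candidate's score will be its phospho-AMPK/tubulin value divided by that control's value. If a candidate were 2.4 times driver-only and the control were too, its score would be 1, whereas a candidate at 6 times would score 2.5.

Two or three driven hairpins against unrelated genes will show me the line-to-line spread, though they might have genuine effects. Candidates within that spread go down as unresolved, since the blot doesn't exclude them. Repeating them with second hairpins could just repeat the artifact.

I'll shortlist only genes that clearly exceed the driven controls, even if that leaves fewer than three, and test those with RNAi-resistant rescue before we build mutants.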